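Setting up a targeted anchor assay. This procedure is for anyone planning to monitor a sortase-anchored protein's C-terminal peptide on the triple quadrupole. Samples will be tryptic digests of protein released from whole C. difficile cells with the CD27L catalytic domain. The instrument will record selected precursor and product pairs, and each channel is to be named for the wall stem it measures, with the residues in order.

1. Acquire full fragment spectra before naming channels. Despite CD27L's amidase annotation, these stems lack L-Ala, and the main, alanine-ending form exactly matches an untrimmed tripeptide (+372.164 Da).

2. Include trimmed and untrimmed precursors, because this is established for only one overexpressed, tagged protein in one strain.

3. Discard ions the protein's residues could explain, since they cannot establish stem order.

4. Name the main channel Glu-first if it loses Glu (129.043 Da) while retaining Ala and also loses 89.05 Da. Choose L-Ala-first only for losses of 71.037 or 200.080 Da instead. Otherwise, name it by composition.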